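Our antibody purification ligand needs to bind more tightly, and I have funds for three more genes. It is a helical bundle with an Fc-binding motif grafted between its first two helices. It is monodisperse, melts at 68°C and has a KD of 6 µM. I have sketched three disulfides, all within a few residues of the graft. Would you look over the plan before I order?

Spend one gene on a scaffold-only disulfide joining the ends of those two helices farthest from the graft. Even in a bundle this stable, such a link can strengthen binding more than tenfold and outdo closer ones, probably by correcting helix splay that melting curves miss. Use the others for a junction pair and a pair tying the motif to another helix. The evidence is too sparse to predict the winner, so titrate all three as monomers beside the parent, each around its own KD, and pick by affinity and off-rate.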